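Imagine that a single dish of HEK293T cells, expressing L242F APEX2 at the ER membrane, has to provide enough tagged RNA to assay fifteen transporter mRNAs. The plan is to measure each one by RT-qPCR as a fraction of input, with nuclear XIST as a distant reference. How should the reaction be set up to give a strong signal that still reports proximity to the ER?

An RNA is specifically captured only if a short-lived probe radical has tagged it. For a transcript with N copies, a tagged fraction f and a capture efficiency c, the amount recovered above bead background is about N × f × c.

One dish fixes N, and the bead procedure sets c, so the quantity to increase is f. Dividing by input removes N. If c is similar across transcripts, the contrast between a local RNA and XIST is then f(local)/f(XIST). A useful change must raise f(local) while preserving this ratio.

Concentration is the main lever. In these cells, the 0.5 mM probe inherited from protein labeling limits yield, and 5 mM raises it.

The ratio then decides between probes. At 5 mM, biotin-phenol substantially increases off-target recovery, which inflates the denominator. Biotin-aniline at 5 mM does not, so it meets both requirements. Its radicals may be quenched nearer the enzyme, or biotin-phenol may simply generate more radicals, but the choice is the same either way.

Time matters much less. Going from 60 seconds of peroxide to 10 barely alters yield and leaves specificity intact. The procedure follows:

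1. At roughly 90% confluence, supply 5 mM biotin-aniline for 30 minutes at 37°C.
2. Start tagging with 1 mM hydrogen peroxide. After 10 seconds, stop it with three changes of 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
3. Isolate RNA immediately with TRIzol, remove DNA with DNase I (30 minutes, 37°C), purify, and reserve an input sample.
4. Capture for 40–50 minutes on 10 µL of blocked streptavidin beads per 50 µg RNA.
5. Wash successively in 1 M NaCl buffer, 4 M urea/0.1% SDS and PBS.
6. Release the RNA into 95% formamide, 10 mM EDTA and 1.5 mM biotin, for 5 minutes each at 50°C and 90°C, and repurify.

Label the dish with 5 mM biotin-aniline and the 10-second pulse, and report each transporter's fraction of input relative to that of XIST.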